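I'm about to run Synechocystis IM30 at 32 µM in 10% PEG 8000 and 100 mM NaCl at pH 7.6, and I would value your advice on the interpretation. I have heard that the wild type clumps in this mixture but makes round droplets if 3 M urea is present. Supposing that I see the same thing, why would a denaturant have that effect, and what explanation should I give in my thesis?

The difference lies in assembly. Barrel-forming IM30 aggregates under crowding, and disrupting the barrels lets it form droplets. At 3 M, urea largely disassembles them while the helical hairpin core survives. The assembly-defective mutant IM30* makes droplets with no urea at all, so the denaturant itself isn't required.

Why disassembly helps is still unsettled. It may release flexible regions that then drive condensation, or the partial unfolding that comes with it may be what counts. Your experiment won't separate those possibilities.

Use 20 mM HEPES and make sure the finished mixture contains 3 M urea, including whatever comes from a 4 M premix with the protein. Run controls with buffer only, urea only, and PEG and salt lacking urea. Add IM30* in PEG and salt, also lacking urea. Take turbidity at 350 nm at five minutes, then tell clumps from spheres by differential interference contrast microscopy at fifteen, since both cloud the sample.

In the thesis, state that disrupting assembly switches IM30 from aggregates to droplets, and present the two molecular explanations as hypotheses in your discussion.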